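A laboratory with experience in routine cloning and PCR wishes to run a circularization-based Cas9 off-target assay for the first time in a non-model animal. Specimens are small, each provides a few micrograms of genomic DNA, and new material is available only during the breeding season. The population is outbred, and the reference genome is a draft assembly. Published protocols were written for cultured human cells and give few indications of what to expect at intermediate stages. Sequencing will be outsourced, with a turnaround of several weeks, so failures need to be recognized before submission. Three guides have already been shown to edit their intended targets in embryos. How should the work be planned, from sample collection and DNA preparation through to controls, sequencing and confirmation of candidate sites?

Use CHANGE-seq (about 5 µg per reaction) or CIRCLE-seq with enzymatic fragmentation to 300 bp, for example with KAPA HyperPlus. Replacing sonication can improve circle yield enough to use about 4 µg rather than 25 µg, but confirm this on spare specimen DNA. Rehearse on human DNA with a published guide before breeding season. Flash-freeze enough specimens for two attempts, plus edited embryos, uninjected siblings and parents. Extract gently into EDTA-free buffer, since EDTA inhibits fragmentation enzymes, and pool individuals to capture variation.

Run each guide in duplicate with a no-Cas9 control, measuring DNA at every stage and expecting only a few percent to remain as circles. Each CIRCLE-seq cleavage needs 250 ng. Before submission, confirm that exonucleases destroy linear DNA, each guide cuts its target amplicon, and libraries are dimer-free and exceed the control by qPCR.

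Request several million 150-base read pairs each, and include reference-free analysis to cover assembly gaps. Confirm top sites by amplicon sequencing in edited embryos, using relatives to exclude inherited variants.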